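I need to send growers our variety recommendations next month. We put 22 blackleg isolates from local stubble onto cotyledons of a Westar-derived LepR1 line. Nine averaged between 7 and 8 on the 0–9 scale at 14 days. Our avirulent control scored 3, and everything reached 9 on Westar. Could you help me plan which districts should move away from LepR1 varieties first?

Hold the recommendations and list those nine isolates as undetermined. A Westar background can weaken LepR1 expression enough for avirulent isolates to score 7 or 8. This varies by isolate, so your passing control cannot exclude it.

Retest the nine on Topas-LepR1 and plain Topas, alongside several known avirulent isolates and one virulent isolate. Read at 10 and 14 days, requiring final scores above about 8 on plain Topas. On Topas-LepR1, roughly 2–5 indicates avirulence, while disease approaching the parent's indicates virulence. Compare districts using only confirmed calls, together with field evidence.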